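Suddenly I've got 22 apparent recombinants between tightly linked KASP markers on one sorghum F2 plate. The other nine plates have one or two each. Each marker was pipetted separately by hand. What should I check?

Check first whether the samples were in the same wells for both markers. A reversed plate, swapped column or shifted row during one pipetting run would pair genotypes from different plants, creating false recombinants despite perfectly good clusters.

Mark the 22 on a plate map and open both cluster plots alongside those from a good plate. Then work through these possibilities:

- If they're concentrated in a few rows or columns, or begin partway through the loading order, suspect a skipped, repeated or swapped transfer. Try shifting or swapping one marker's calls in a spreadsheet and see whether the recombinants disappear. Unrelated F2 genotypes disagree about 62% of the time, so 22 suggests around 35 misplaced samples, or four to five columns of a 96-well plate. A fully rotated or wrong plate would give nearer 60.
- If they're scattered and lie between clusters, or mostly change in the same direction, suspect miscalling. Rescore that marker by eye, and if the clusters are weak, run three more cycles and reread, provided the no-template controls stay negative.
- If they're around the edge or have odd ROX values, suspect evaporation or uneven volumes. Repeat with fresh mix, a firm seal and a good spin.
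- If they have weak signals for both markers, poor DNA may be causing allele dropout, making heterozygotes look homozygous. Check the concentration, and try a fivefold dilution if there's plenty, since sorghum extracts often carry inhibitors.

Whatever the pattern, rerun both markers on the whole plate, dispensing DNA for both in one session with a multichannel. Include both parents and a heterozygote, and place the blanks asymmetrically so that orientation is obvious. Use the rerun as your data, even if a spreadsheet shift seems to solve it.

If the count drops to one or two, you're done. If the same 22 persist, re-extract those plants, add a flanking marker and check their seed source, since that plate may include a different family.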